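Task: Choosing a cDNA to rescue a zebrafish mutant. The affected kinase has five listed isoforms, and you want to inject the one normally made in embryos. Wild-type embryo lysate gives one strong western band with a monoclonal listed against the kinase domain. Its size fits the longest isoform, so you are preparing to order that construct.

A blot displays only isoforms carrying the epitope, which can sit anywhere in the immunogen, even beyond the advertised domain. An abundant shorter form could therefore be invisible. Before ordering, translate all five transcripts, pool identical proteins, and compare each with the entire immunogen, including partly shared tails. Complete matches should react. Test incomplete matches as tagged proteins, probing for tag and monoclonal together. Any isoform showing only the tag remains a rescue candidate, so check embryos with an antibody verified to recognize it.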